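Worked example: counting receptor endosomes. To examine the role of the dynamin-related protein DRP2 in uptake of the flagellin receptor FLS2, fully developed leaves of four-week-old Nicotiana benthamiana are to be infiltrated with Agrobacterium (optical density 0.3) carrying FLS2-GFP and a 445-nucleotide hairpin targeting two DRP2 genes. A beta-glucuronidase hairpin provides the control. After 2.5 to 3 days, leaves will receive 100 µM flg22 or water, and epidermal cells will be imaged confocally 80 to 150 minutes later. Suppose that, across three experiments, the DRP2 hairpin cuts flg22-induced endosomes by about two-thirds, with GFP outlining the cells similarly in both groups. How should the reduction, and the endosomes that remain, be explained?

Let's start with what else the hairpin might do. DRP2 is essential for development, so could we be counting dying cells? Death would have to affect most of them to explain a two-thirds drop. We are silencing for only three days in expanded leaves, whose epidermal cells have finished dividing, and similar GFP outlines argue against both collapse and loss of receptor supply.

Next, Agrobacterium and double-stranded RNA can stimulate defences, while infiltration and mounting stress the tissue. Both groups share those treatments, however, and the water controls reveal any uptake they cause. Agrobacterium's own flagellin is also poorly recognized by FLS2. GFP fades in acidic compartments, but nothing suggests that this would differ enough between groups to matter.

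We can therefore read the reduction as evidence that efficient flg22-induced FLS2 uptake requires DRP2, consistent with its role in vesicle scission. The remaining third most likely reflects incomplete knockdown, since silencing varies among cells and existing protein takes time to disappear. Another route, perhaps using untargeted dynamin-related proteins, remains possible, but these counts don't demonstrate one. We would need to measure and deepen DRP2 depletion before calling any uptake DRP2-independent.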